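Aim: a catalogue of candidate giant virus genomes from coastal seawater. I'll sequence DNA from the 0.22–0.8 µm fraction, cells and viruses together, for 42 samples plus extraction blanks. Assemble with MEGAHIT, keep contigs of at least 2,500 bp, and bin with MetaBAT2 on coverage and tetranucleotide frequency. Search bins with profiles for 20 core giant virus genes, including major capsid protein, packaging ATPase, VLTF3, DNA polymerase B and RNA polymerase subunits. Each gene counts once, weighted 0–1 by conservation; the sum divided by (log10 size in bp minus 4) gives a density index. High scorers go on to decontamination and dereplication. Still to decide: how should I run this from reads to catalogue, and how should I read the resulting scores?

Run it as planned, and read the scores as a ranking of candidates. Trim reads, assemble each sample, map reads across samples for coverage, bin, and remove contaminants identified in the blanks. Set the score cutoff using known giant virus and cellular genomes. Decontaminate high scorers, rescore, dereplicate at about 95% nucleotide identity, and record each representative's size, markers and score.

Cells also encode DNA polymerase B and RNA polymerase subunits, but they should seldom score highly. They generally lack the capsid, packaging ATPase and VLTF3 combination, extra copies add nothing, and large bins are penalized. For illustration, a 400 kb bin with a weighted sum of 8 scores 5.0, whereas a 4 Mb bin with a sum of 3 scores about 1.2.

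The denominator reaches zero at 10 kb, but MetaBAT2's default 200 kb minimum bin size keeps well clear of that, as would a 50 kb minimum for smaller genomes. High scores thus mark strong candidates, while low scorers may still include incomplete or divergent viruses.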